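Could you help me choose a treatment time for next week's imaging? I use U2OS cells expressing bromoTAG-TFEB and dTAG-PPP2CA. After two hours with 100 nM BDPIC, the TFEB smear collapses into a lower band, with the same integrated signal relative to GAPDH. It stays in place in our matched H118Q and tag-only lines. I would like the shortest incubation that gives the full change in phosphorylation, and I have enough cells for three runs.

The natural first move is a short time course scored by band mobility, and you should go ahead with it.

Recruitment blots can mislead when the compound removes the target, as chloroalkane bridges can do to TFEB-Halo. That produces a band that weakens without moving, and it is a reason to try other tags. Your bridge is non-covalent and, decisively, your total TFEB signal is conserved. The shift also requires active enzyme, so you can read it as dephosphorylation and keep your present system.

1. Plate equal numbers of cells for 0, 5, 15, 30, 60 and 120 minutes of treatment. Include vehicle wells for the shortest and longest incubations. Use complete medium throughout, because starvation itself shifts TFEB.

2. Add 100 nM BDPIC at staggered times so that all wells finish together, keeping the solvent concentration equal.

3. Chill the plate, rinse briefly and lyse with protease and phosphatase inhibitors. Work quickly, since delays blur the earliest points.

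4. Load equal protein on one gel and blot for TFEB and GAPDH as before. Avoid saturated exposures.

5. Subtract background and divide the lower band's intensity by that of the entire TFEB region. Apply identical boundaries to every lane.

6. Perform your three runs on separate days and plot this fraction against time. Pick the earliest point that consistently reaches the plateau. With overexpressed proteins, expect something like a quarter to half an hour, but let your own curve decide.

7. Image at that time alongside vehicle-treated cells, using the same medium and cell density. Include one later point, since a change in location may lag behind phosphate removal.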